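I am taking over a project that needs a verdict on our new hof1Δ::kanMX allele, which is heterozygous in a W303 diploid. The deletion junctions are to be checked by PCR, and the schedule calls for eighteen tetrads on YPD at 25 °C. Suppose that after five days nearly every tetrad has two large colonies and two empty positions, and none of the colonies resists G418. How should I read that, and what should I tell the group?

The usual reading is that two survivors per tetrad, neither with the marker, identify an essential gene. Its flaw is that I would have tested only one medium. W303 hof1Δ spores can all die on YPD at 25 °C, even though most grow on synthetic glucose medium at the same temperature. Those empty positions are therefore just what this viable deletion can produce, and more YPD tetrads would not settle anything.

Nobody knows why synthetic medium helps. The truncated Bud4 in W303 may make the defect worse, but the advantage of synthetic medium appears to persist with full-length Bud4, so I won't build my plan around that idea.

First, I'll pour synthetic plates with 2% glucose and every supplement the strain needs, checking its genotype so that no segregant starves for a missing nutrient.

Second, I'll dissect fresh tetrads directly onto those plates. This is the change that matters most. Simply cooling YPD below 25 °C would save only some of the mutants.

Third, I'll incubate at 25 °C for up to a week. The plates must stay out of our 30 °C incubator, because the spores fail at that temperature and above even on synthetic medium.

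Fourth, I'll genotype the survivors by PCR and compare sisters within each tetrad. I expect most mutant spores to grow into colonies smaller than the wild type, so I must pick the little ones too.

Fifth, I'll streak the confirmed mutants onto the same synthetic medium at 25 °C and maintain them there. They grow extremely slowly on YPD, so moving them back would do them no favors.

If the first plates look as I have supposed, I'll tell the group only that the deletion gave no colonies on YPD at 25 °C. I won't call it lethal, and I'll repeat the dissection on synthetic medium.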